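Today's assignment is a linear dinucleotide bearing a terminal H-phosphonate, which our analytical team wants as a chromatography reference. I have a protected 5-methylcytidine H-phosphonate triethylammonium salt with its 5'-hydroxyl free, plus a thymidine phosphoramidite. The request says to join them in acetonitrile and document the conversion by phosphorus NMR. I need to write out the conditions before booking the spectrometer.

What matters most is getting the H-phosphonate into solution. Triethylammonium salts like this can be nearly insoluble in acetonitrile, and a different activator would leave the solid where it is. My default is therefore to run the acid and pyridine steps normally used for detritylation, since they can improve solubility too.

After confirming acid tolerance, I stir the salt for 10 minutes in dichloromethane (12 mL per mmol) with 10 equivalents of water and a matching volume of 6% dichloroacetic acid in dichloromethane. I add 18 equivalents of pyridine, concentrate, and strip three times from anhydrous acetonitrile. A wash or column could undo the benefit, so the residue stays crude.

It should dissolve in dry acetonitrile at about 0.4 M. Then 1.3 equivalents of amidite solution go in, diluting it to 0.1 M, with no separate activator. Ten minutes later, before oxidizing, I look for phosphite triester near 140 ppm and surviving H-phosphonate at 0–6 ppm.

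I cannot assume every nucleoside needs this. If my untreated salt dissolves freely at 0.1 M, I can try both routes on small portions.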